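Immunising with a chemically tagged protein can reveal whether a gene governs competition between B cells. If the tags are crowded, however, cells that bind them win almost completely with or without the gene. Researchers must thin the tags until rival cells coexist before the gene's contribution becomes visible.

Yeast growth can likewise report whether a marker gene's RNA is spliced. Cells need very little product to grow, so normal and mutant strains may both form colonies while blots show a large difference. Separating them on plates takes a marker that is harder to splice.

Each test has a plateau, across which different underlying states give one answer.

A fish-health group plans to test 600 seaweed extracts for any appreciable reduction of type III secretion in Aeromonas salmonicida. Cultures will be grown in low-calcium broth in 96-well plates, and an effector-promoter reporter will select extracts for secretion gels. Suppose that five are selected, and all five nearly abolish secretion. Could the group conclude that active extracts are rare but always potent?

The parts may line up as follows.

- Secretion is the quantity sought, like competitive strength or splicing efficiency.
- Promoter output is its proxy, like dominance or colony growth.
- A half-inhibited culture could resemble the splicing mutant that still grows.

Uniformly potent hits are just what a plateau would produce, since weaker extracts would never reach a gel. There is a close precedent in Yersinia, where compounds that lower secretion by 30–50% can leave a low-calcium yop reporter unaltered. Its feedback probably needs a block of about 70%. For Aeromonas, this remains a suspicion.

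The group should withhold its conclusion and calibrate the reporter against gels, using graded doses of confirmed inhibitors. If the suspicion is right, secreted bands should fade well before the reporter does. In that case, a more generous cutoff is unlikely to help, and there is no proven way to retune the test as with tags or splicing markers. The group should measure secretion from all 600 cultures, aim to resolve a 30% decrease, and exclude toxicity before counting the active extracts.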